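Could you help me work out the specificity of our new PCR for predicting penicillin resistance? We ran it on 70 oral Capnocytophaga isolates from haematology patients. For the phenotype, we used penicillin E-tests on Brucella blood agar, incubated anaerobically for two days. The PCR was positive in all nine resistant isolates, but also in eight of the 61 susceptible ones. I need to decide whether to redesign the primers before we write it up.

Keep your primers until you have checked the phenotypes. Strips tend to give low penicillin MICs for anaerobically grown Capnocytophaga, so some of your eight apparent false positives may really be resistant. Missing around half of the resistance is plausible, but that size is poorly established and cannot be used to adjust your table.

Put all 70 through agar dilution, including every strip-susceptible isolate. Retesting only the eight would favour your PCR and overlook resistance that both tests missed.

Prepare doubling penicillin concentrations across the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Inoculate about 100,000 colony-forming units per spot, with reference strains alongside. Read at 48 hours anaerobically, waiting longer only if the drug-free controls grow poorly, and keep your breakpoint unchanged.

Then rebuild the table. Specificity is the number of PCR-negative, dilution-susceptible isolates divided by all dilution-susceptible isolates. Recalculate sensitivity against the dilution results too. Investigate the primers if disagreements remain after that.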